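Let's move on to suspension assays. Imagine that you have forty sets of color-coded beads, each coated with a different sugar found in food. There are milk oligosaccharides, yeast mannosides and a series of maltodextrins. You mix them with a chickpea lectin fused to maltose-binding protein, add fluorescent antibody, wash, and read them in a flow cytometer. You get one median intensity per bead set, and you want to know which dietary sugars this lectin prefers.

How many sugar-binding proteins are in that tube? There are two, and the tag will go straight to the maltodextrin beads.

You might propose 10 mM maltose, ten thousand times its dissociation constant. Yet beads bearing maltotriose and longer chains can stay bright. Their ligands grip MBP harder than maltose does, and antibody-linked proteins probably hold on at several points. Believing the tag blocked, you would credit the lectin.

So choose a stronger competitor. Single-site affinity falls by a factor of one plus the competitor's concentration over its Kd. Maltotriose, at roughly 0.16 micromolar, does six times better than maltose. Give the fusion fifteen minutes in 10 mM maltotriose, maintain that through binding and staining, and put 1 mM in each wash.

These amounts come from limited experience with slides, so verify them on beads. Matched MBP alone should light up maltodextrins without competitor and go dark with it, using an antibody that recognizes occupied MBP. And remember that maltotriose may also silence a glucose-binding lectin. To examine that possibility, replace the tag.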